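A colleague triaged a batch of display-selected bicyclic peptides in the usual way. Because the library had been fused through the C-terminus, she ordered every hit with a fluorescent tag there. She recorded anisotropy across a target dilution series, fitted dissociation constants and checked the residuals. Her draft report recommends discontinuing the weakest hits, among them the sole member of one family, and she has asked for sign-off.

The fitting is careful, but the rejections are premature. Every number belongs to a peptide with dye at one particular position. Surviving selection as a fusion does not validate that position for a chemically different attachment, and the penalty can reach about two orders of magnitude. Good residuals would not reveal it.

Before sign-off, she should relabel the weak entries as unresolved and obtain unlabelled peptides, starting with the singleton, whose loss would eliminate a whole family. N-terminal conjugates would provide a useful second comparison.

She can measure the unlabelled material by surface plasmon resonance or competition. For competition, even a weakened conjugate can serve as tracer: use its own Kd, add enough target to bind 50–80% of it, and fit the full competitive equilibrium to account for depletion. If values bunch near the target concentration, switch to surface plasmon resonance.

Her order may survive, since the frequency of such interference is not established. The revised report should nevertheless rank all hits by unlabelled affinity and discontinue only those that remain weak.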